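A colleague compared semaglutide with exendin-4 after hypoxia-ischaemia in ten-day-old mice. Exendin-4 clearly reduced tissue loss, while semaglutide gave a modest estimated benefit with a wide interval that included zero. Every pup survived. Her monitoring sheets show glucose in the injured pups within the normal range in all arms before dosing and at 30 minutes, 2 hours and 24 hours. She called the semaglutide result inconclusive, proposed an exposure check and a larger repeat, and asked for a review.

Her reading is sound. A null result like this can mislead when semaglutide drives injured neonates into prolonged hypoglycaemia, adding brain damage and deaths that may offset protection. That situation calls for a lower dose with glucose support. Here, glucose was normal in the injured animals themselves, at times covering both an early fall and a sustained one, and no deaths distorted the average. There is no reason to add supplementation arms.

She should proceed as proposed. She can verify the dosing solution and the interval between injury and injection, then measure drug exposure, using brain cAMP at about 30 minutes as an indirect sign of engagement. The repeat should be sized from the observed variability and the smallest reduction in tissue loss worth detecting. Pups should be randomised within litters and scored blind, with exendin-4 retained as the positive control.

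Her report should also compare the two drugs directly, since one reaching significance while the other misses it does not establish a difference. I recommend approving the plan.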